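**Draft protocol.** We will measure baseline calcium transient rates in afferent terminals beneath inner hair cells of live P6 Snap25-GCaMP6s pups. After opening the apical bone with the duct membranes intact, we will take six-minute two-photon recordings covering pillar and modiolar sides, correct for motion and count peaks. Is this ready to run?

**Comments.** Oversampling the livelier pillar terminals is the usual objection, but you cover both sides.

Counting peaks in such small structures also raises the possibility of faint events being lost in noise. Neonatal viral jGCaMP8f gives roughly tenfold fewer transients than transgenic labelling, probably because the virus supplies too little indicator. Your pups inherit theirs, in a line suited to baseline measurements, so that shortfall doesn't arise. Proceed as drafted.

1. Record and correct the movies as described.
2. Segment the terminals and calculate ΔF/F0.
3. Accept peaks above twice the trace's standard deviation that last over 200 ms at half maximum.
4. Divide each terminal's count by the recording time.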